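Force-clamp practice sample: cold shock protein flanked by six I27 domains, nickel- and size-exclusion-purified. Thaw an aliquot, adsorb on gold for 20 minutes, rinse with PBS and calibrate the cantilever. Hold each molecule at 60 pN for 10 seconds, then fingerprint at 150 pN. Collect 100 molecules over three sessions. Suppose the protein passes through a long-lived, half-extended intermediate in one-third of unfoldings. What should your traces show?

I'll work out the lengths first. Cold shock protein has about 66 residues, so it should release roughly 18 to 19 nm at 60 pN. The much stronger I27 domains should mostly wait for 150 pN.

If I reached a wrong conclusion despite good fingerprints, where would it have arisen? The fingerprint certifies a single tether, but cannot show that every cold shock domain was identical. A damaged or misfolded subpopulation could look like a second pathway. Yet it would need to make up about a third of the sample and still release the full native length. That seems unlikely for a small, readily refolding domain in a purified construct. Calibration differences between sessions, roughly 10%, would shift dwell times, but would hardly split one step into halves or hide a long-lived plateau.

Could I mistake an early I27 unfolding or surface peeling for the intermediate? Some I27 domains will open during ten seconds at 60 pN, but each adds roughly 22 nm, far more than a half-step. Peeling would not repeatedly give two steps with the correct sum.

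I therefore expect about two-thirds of the cold shock unfoldings to show one step of roughly 18 to 19 nm. The remainder, about 24 to 43 per 100 unfoldings, should show two steps of roughly 9 nm, separated by a clear plateau of variable duration. At 150 pN, both classes should give the same staircase of up to six I27 steps, each about 24 nm.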